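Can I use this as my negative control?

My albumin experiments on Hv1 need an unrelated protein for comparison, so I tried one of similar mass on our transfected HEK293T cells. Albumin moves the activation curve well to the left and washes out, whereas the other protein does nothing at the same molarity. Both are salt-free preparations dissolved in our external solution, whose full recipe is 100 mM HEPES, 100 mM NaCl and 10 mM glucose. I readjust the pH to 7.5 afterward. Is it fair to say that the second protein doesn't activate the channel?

Best answer: Yes, at that concentration. I would hesitate if you had EGTA or EDTA in the external solution, because those push Hv1 gating so far left in HEK293T cells that a real activator can look inert. Your recipe includes neither, and albumin demonstrates that a shift is detectable. Take the flat result at face value. Fit each cell's conductance-voltage curve before and during application, subtract the midpoints, and plot those differences beside the albumin ones with confidence intervals. That makes a perfectly good negative control.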